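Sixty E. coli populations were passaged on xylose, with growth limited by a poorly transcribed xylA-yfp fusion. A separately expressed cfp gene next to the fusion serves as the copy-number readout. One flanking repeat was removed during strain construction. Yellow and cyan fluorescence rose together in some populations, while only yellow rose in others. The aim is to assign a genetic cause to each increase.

Start with what generates the signals. Yellow fluorescence is roughly proportional to n × p, where n is the number of fusion copies and p is expression per copy. Cyan follows m, the number of marker copies. Yellow divided by cyan gives p only if n equals m.

Nothing enforces that equality. Removing a repeat closes the commonest duplication route, but repeat-independent routes remain. Since cfp does nothing for growth on xylose, a duplication that omits it is still selected, however short the gap. Duplications typically arise at 10^-6 to 10^-2 per cell per generation, against about 10^-10 for a given substitution, so even a much rarer subset can compete when few substitutions help enough. The duplicated segment then provides homology for further expansion. Thus n can climb while m stays at one, and solving for p requires measuring n.

1. Streak each population and pick a bright colony and an ancestral-looking one. Keep unselected growth brief, because arrays collapse.
2. Run qPCR on xylA and a distant single-copy locus. Calculate ΔΔCt = (xylA Ct − reference Ct) in the clone minus the same difference in the ancestor. Each cycle doubles the product at efficiencies near 100%, so n = 2^(−ΔΔCt). Ancestral replicates set the single-copy range.
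3. Sequence the promoter in those same clones.
4. Measure background-corrected yellow fluorescence under nonselective conditions, so that growth differences do not distort it. If F is the fold increase over the ancestor, relative p = F/n. Extra copies with p near one indicate amplification alone, while a clearly higher p suggests an additional mutation.
5. Leave single-copy clones with ancestral promoters unassigned while you look further upstream and for trans-acting changes.
6. Rebuild promoter variants in the ancestor to confirm their effect, and sequence junctions to establish amplification boundaries.

These rates do not fix which route wins. That depends on the starting promoter and the expression demanded, so measure the proportions in these populations.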